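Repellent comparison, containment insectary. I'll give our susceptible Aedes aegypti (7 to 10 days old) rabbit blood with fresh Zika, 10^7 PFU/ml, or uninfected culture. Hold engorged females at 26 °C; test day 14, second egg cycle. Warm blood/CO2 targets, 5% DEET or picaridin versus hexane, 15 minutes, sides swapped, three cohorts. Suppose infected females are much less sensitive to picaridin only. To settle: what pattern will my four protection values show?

Let's start with the clock. Our females will be 21 to 24 days old at testing, and age and previous feeding can alter repellent responses. However, the controls share that history, so ageing could lower protection in both groups without creating an infection difference. Eggs mature in roughly three to four days, well inside our fourteen, so females that have been allowed to lay should be seeking hosts again.

Next we ask whether the repellent runs out. Hexane evaporates within a few minutes, while DEET and picaridin persist for roughly hours. Against a 15-minute test, depletion should be small, and both groups face the same loss.

Then we consider saturation. We can express protection as one minus the ratio of treated to solvent landings. With, say, 40 solvent landings, one versus two DEET landings gives 97.5% versus 95%. If 5% DEET sits near that ceiling, a modest sensitivity shift could go unseen. That limits any claim about a picaridin-specific mechanism, which would need lower DEET doses, but leaves the comparison at 5% intact.

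Taking your supposed difference as relative to the matched controls, we expect three fairly high values and one clearly lower. DEET protection will be high and similar in uninfected and infected females. Picaridin will give substantial protection against uninfected females, possibly less than DEET at this age, and the lowest protection against infected females, which will land on the picaridin side more often. The exact percentages have to come from the assay.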